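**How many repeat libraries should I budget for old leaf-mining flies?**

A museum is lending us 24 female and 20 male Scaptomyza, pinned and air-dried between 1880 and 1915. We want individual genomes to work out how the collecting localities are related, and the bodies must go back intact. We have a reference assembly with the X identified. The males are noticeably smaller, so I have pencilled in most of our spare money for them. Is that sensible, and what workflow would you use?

**Best answer**

Move most of that money to the females. In tiny air-dried insects, preservation seems to count for more than starting tissue. A bigger body may dry more slowly and so decay for longer, and good storage afterward cannot repair that. Even a male weighing 1 mg alive can give a good genome a century or two later.

1. Wherever either sex will do, pick males. Their drawback is that they provide a single X at half depth.
2. Calculate expected weak libraries as the sum of count × weak fraction for each sex. Start with one third to one half for females and a precautionary tenth for males. For your full loan, that is 8 to 12 females plus 2 males.
3. Soak each whole fly in lysis buffer with proteinase K for two hours at 56°C, without shaking. Inserts will be around 50 bp, so order paired 50 bp reads.
4. Run everything shallowly, then reallocate using insert length, mapped fraction and duplication. Short inserts warn especially of poor breadth of coverage.
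5. After the full run, flag genomes under 10× depth or 80% breadth. Top up those with unique molecules left. If one stays weak, call the most frequent base at each site and count it as one allele, which usually keeps it usable.
6. Confirm sex from X depth divided by autosomal depth, about 1 for females and 0.5 for males.
7. Inspect variants found in only one genome. An A/T share well above that in modern flies suggests deamination, so omit these singletons from analyses sensitive to rare alleles.

Treat the fractions as starting guesses. The evidence is thin and comes from Drosophila, results elsewhere are mixed, and the drying explanation is untested. Check it in your shallow run by comparing autosomal quality between sexes within each collection.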